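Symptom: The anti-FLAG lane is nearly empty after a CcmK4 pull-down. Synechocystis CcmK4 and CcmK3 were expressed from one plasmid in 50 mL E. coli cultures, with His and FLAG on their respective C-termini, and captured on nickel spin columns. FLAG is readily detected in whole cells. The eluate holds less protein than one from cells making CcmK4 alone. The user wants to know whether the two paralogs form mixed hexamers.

Reclone CcmK4 with its His tag at the N-terminus, and keep FLAG at the C-terminus of CcmK3. A longer exposure or larger culture will not repair the original design. CcmK4 tagged at its C-terminus seems to be cleaved and is recovered less well in the presence of CcmK3. Placing both tags at the same end can also turn a strong partner band into a weak one.

1. Give each gene its own T7 promoter and terminator. Grow at 37°C and induce with 0.2 mM IPTG for three to four hours.
2. Process a parallel culture making both His-tagged and FLAG-tagged CcmK4 as the benchmark for efficient mixing.
3. Inspect the stained gel first. An eluate without bait cannot show that the proteins are incompatible.
4. Look for a distinct FLAG band, somewhat fainter than the benchmark. Do not require a stained doublet, as the monomers have similar masses.

This remedy is based on qualitative blots, mostly with four-histidine tags. With a longer tag or different shell proteins, compare all four terminal arrangements against the benchmark before adopting a construct.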